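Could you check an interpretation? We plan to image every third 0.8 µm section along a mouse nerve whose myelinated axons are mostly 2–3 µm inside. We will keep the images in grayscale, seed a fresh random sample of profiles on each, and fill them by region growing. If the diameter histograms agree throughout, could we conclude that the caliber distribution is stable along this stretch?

Wide steps through narrow objects can be costly when each step starts from the previous answer. A seed handed across skipped sections fails so much more often, probably by landing outside a tiny interior, that total corrections rise despite the smaller stack. Anyone propagating seeds along axons under 4 µm should therefore use every 0.8 µm section.

That penalty requires a seed to travel between images, however, and yours are placed afresh on each one. An axon's drift through the omitted sections cannot affect its fill. Go ahead with every third section, and read matching histograms as evidence of a stable distribution at the scale you sampled.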